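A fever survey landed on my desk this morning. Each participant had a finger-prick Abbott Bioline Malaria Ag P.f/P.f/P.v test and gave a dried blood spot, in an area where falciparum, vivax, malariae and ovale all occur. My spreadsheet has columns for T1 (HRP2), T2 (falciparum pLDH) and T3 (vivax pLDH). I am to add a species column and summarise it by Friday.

Most people would start by following the cassette labels and calling any T1 or T2 falciparum. But malariae and ovale seem usually to light T2 and nothing else, so that rule would bury them in my falciparum total. I will give lone T2 results their own value, "malaria positive, species unresolved", and count them only in overall positivity until the spots have had PCR for all four species. Even "probable falciparum" claims too much. Findings elsewhere are mixed, so I also need a table of pattern against PCR species to see whether this holds here.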